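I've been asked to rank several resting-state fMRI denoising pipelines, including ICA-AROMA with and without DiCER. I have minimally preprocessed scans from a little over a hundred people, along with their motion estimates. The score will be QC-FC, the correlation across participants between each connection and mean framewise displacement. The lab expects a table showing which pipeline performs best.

I should repeat each AROMA pipeline about ten times with different seeds, redoing everything from the ICA onward. ICA's randomness doesn't cancel across a cohort, and DiCER amplifies it, so mean QC-FC could wander by roughly a tenth. One run, even with a fixed seed, might pick the wrong winner. I'll verify that the decompositions differ, score each repetition separately, and tabulate the mean and range of both signed mean and median absolute QC-FC. Wherever a rival lands within that range, I'll mark the ranking as dependent on the run.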